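A weak response to a chitin fragment might suggest that Medicago roots are insensitive to it. In fact, their enzymes cut the fragment into less potent pieces within minutes, so the cells meet less than was applied.

A low platelet count can mislead too. In citrated blood left on a rotating mixer, platelets gradually clump, and a normal sample reads low. The mechanisms differ, but in each case the form that counts is lost as time passes.

**Worked case**

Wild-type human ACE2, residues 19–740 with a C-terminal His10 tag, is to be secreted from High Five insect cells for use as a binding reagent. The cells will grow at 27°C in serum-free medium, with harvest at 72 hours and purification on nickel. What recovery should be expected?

An enzyme will spend days with a cleavable attachment, giving the intact form time to decline. The tag resembles the chitin fragment, while the resin, like the platelet counter, misses whatever has changed. Recovery may well be low enough to suggest, falsely, that the cells express badly.

In Sf9 cells, ACE2 is secreted normally but sheds much of its tag, probably through its own zinc carboxypeptidase activity. With another host and an earlier harvest, the extent needs checking. Blot pilot medium with anti-ACE2 and anti-His; a strong first signal and weak second indicate tag loss. If so, use T371W to obstruct the substrate pocket. In Sf9 this gives about 10 mg/L, compared with 1 mg/L or less when EDTA protects the tag.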